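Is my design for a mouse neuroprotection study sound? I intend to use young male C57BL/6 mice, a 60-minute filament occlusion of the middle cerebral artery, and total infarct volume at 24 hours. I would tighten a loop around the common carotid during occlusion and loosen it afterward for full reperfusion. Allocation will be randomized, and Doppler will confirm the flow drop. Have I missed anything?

I would look at that loop. Even though you loosen it, carotid closure can infarct the posterior cerebral artery territory as well. Affected mice can have around twice the lesion volume, enough to distort your comparison, and a Doppler probe over the middle cerebral territory won't tell you which they are.

Labs get different results on this, so check first. Ask a blinded colleague to score about 20 of your mice for hippocampal and thalamic infarcts, taking early deaths and exclusions into account. If there are none, keep your plan and keep watching, since a low rate could be missed.

If there are some, try entering through the external carotid with a 1.5 mm coated filament and leaving the common carotid open. Tie the pterygopalatine artery until you withdraw the filament, or collateral flow will weaken the ischemia. Avoid 4 mm coatings, which can cause posterior infarcts anyway. Randomize pilot mice between the two operations, and change over if posterior infarcts are rarer and cortical flow still drops by more than 80%.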